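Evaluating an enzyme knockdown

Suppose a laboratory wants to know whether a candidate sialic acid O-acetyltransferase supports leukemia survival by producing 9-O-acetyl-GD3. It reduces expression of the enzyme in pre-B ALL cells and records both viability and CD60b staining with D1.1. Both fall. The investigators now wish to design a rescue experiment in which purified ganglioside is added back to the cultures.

A quick interpretation would credit the entire loss of staining to the lipid, and the rescue might then replace the wrong molecule. D1.1 detects numerous proteins in pre-B ALL extracts. These include a band near 100 kDa, attributed to sialylated nucleolin, and another near 75 kDa. Their share of cellular staining is unknown.

Examine proteins and lipids separately in control and knockdown cells. Prepare lysates in 1% Triton X-100 at pH 7.4, and blot with D1.1, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe. The probe detects 9-O-acetyl sialic acid, enough of which persists through SDS-PAGE and transfer. Pretreat replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer to determine separately whether probe and antibody binding require the modification. Confirm nucleolin by immunoprecipitating it and blotting with D1.1, because that assignment is indirect and rests mainly on one line.

Measure the ganglioside by thin-layer immuno-overlay of an extract never exposed to alkali. Adding it back is justified if it has fallen, although changes in glycoproteins may also affect survival.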